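A hasty reading can label a permanent enzyme inhibitor reversible. Some compounds suppress activity within minutes but need hours to make the loss irreversible, probably because the lasting bond forms slowly. Diluting the mixture after one hour restores activity, whereas diluting it after twelve restores almost none.

Similarly, cattle isolates of *Campylobacter fetus* are typed by whether they release hydrogen sulfide and blacken a test strip. Slow producers leave it white on day three and are misclassified, although most darken it by day five. In both cases, "not yet" is recorded as "never".

**Worked case**

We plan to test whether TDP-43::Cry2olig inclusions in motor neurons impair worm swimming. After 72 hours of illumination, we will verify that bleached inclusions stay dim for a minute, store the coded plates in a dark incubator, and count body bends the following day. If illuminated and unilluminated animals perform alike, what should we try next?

A minute's stillness is being treated as a day's stability, although gradual loss would be invisible so soon. The bleached spot corresponds to the white strip or the early dilution, and dissolution to the reaction still pending. If inclusions vanish before swimming begins, their effect could be underestimated. The remedy differs in one respect: observation must run longer, but the assay must come earlier.

These inclusions can show no recovery from bleaching after six hours of darkness, then dissolve near twelve, eventually leaving mainly nuclear fluorescence. Laboratories disagree on this, so establish your own lifetime by counting inclusions in separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Until then, start swimming tests at lights-off, finish within six hours, and confirm inclusions in siblings.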